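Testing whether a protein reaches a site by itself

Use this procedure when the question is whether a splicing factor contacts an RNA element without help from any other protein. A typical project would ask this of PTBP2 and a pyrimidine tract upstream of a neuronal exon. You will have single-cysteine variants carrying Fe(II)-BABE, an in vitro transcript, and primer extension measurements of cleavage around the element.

The customary experiment contains only purified protein and RNA, which for general mapping can mean overlooking a useful condition. Dilute nuclear extract with ATP and creatine phosphate supports specific cutting of FAS pre-mRNA by PTB, and thin evidence points to a cleaner signal for that pair. This question, though, concerns unaided contact. Extract would supply possible partners, so even an excellent map made in it could not give the answer.

1. Check the purity and activity of the variants. A contaminant could assist binding, while a damaged protein could fail to bind.
2. Take cysteine-free protein through a mock conjugation, to reveal bands that don't depend on the tethered iron.
3. Briefly heat the transcript to 95°C, add binding buffer and snap cool to refold it. The buffer is 20 mM HEPES-KOH at pH 7.4, 100 mM KCl and 2.5 mM MgCl₂.
4. Combine 0.1 µM RNA with 0.9 or 1.2 µM conjugate in 33 µL, and match the control. These are working amounts for PTB, so confirm that your protein binds at them.
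5. Let complexes form for 30–45 minutes at 30°C, and cool them for 5–10 minutes.
6. Start cleavage by bringing fresh ascorbic acid to 5 mM and H₂O₂ to 0.025%. After 10 minutes on ice, halt it with one volume of 0.3 M sodium acetate, 2% SDS and 30% glycerol.
7. Recover the RNA, run primer extension, and normalize to invariant bands to remove loading differences. Divide by the control, scoring 2 or above as strong and 1.2–2 as weak. Repeat weak cuts, since they don't always recur.
8. Mutate the element or the probed domain, because specific cuts should diminish.

Treat a blank result as inconclusive. Keep the system purified, and report unaided contact when the cuts are reproducible and reduced by mutation.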